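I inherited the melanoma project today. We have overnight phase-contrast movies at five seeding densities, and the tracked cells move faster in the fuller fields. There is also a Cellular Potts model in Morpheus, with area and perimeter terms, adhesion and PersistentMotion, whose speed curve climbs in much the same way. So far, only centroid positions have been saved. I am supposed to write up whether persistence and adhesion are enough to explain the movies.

Before writing anything, I must rerun all five densities with ConnectivityConstraint added and everything else untouched. A Potts cell is only a set of pixels sharing a label, and the size penalties do not keep those pixels joined. A propelled cell can split and slip through a neighbour that ought to stop it, so our rising curve could turn into a falling one.

Centroids would hide this, and more replicates would just repeat it. I will save the lattices from both versions, watch them with one colour per cell, and plot the fraction of split cells against density, joining pieces that meet across periodic edges. Since the constraint rejects moves, I also need to check that lone cells still crawl realistically, and recalibrate if they do not. I cannot predict the size of the effect, so I will try several plausible propulsion strengths and contact energies.

If the rise vanishes with the fragments, I will report an artefact. If it remains, I will check persistence time against the movies and remove ingredients one by one.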